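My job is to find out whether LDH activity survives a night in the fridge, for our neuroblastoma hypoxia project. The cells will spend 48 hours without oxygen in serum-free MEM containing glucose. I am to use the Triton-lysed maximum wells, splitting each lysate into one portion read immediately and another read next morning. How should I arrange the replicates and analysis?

Uneven seeding is the obvious worry, but each well will be compared with itself.

I do notice that we are restricting energy while also removing a stimulus to spend it. Cells that need less can outlast a shortage. Without serum, hypoxic neuroblastoma cells can escape most injury, probably because they make less protein. Findings differ between labs, so for a protection assay I would keep 10% serum and check my line with and without it.

Could that change this answer? It would have to matter how many cells hypoxia kills. But Triton releases the enzyme from the survivors too, so even a wholly uninjured well gives me plenty to measure, and both portions start with the same activity.

I'll leave the medium as planned. I'll take four wells from each of three independent platings, subtract matching blanks, and report the ratio of stored to fresh activity, averaged within each plating.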